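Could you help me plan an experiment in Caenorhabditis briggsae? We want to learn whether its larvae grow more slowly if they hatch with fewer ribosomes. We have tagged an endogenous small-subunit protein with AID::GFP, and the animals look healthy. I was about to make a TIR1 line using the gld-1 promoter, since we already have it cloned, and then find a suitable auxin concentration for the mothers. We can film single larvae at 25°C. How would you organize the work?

Compare promoters before committing to that line. In C. elegans, gld-1p can fail to lower hatchling ribosomal protein even at 1 mM auxin, while sun-1p, active in germline and early embryo, works at a quarter of that. The reason is unresolved, and the evidence concerns one protein in another species, so verify it in your animals.

1. Build a sun-1p::TIR1 line, with gld-1p alongside if practical. Make each homozygous with your tag. Ubiquitous eft-3p is a fallback, but it also depletes the mother's soma.
2. Raise mothers without auxin to L4, then give them 250 µM IAA for 24 hours at 25°C as a starting condition. Keep untreated mothers of each strain, because ribosomal tags can reduce body size.
3. Pick 1.5- to 2-fold embryos into individual auxin-free chambers with abundant food. Image every 10 minutes.
4. At hatching, divide background-subtracted fluorescence by body area and normalize to controls. Aim for a 10-15% reduction. Titrate a responsive line, but abandon a driver that does nothing at high doses.
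5. Plan on roughly 100 animals per condition spread over three experiments, since the difference is small.
6. Straighten each outline and estimate volume assuming rotational symmetry: V = Σπ(w/2)²Δx, where w is local width and Δx is the step along the body. Apply a three-point median filter.
7. Obtain the specific growth rate by robust regression of ln V against time, about 2.5-6 hours after hatching. Measure this early because protein and growth are likely to recover during L1, leaving little to see at a late endpoint.
8. Check whether dimmer individuals grow more slowly, expecting considerable scatter, and whether brightness and growth recover together.

Report the outcome as the effect of hatching with less protein. This design cannot separate reduced maternal loading from degradation inside the embryo.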